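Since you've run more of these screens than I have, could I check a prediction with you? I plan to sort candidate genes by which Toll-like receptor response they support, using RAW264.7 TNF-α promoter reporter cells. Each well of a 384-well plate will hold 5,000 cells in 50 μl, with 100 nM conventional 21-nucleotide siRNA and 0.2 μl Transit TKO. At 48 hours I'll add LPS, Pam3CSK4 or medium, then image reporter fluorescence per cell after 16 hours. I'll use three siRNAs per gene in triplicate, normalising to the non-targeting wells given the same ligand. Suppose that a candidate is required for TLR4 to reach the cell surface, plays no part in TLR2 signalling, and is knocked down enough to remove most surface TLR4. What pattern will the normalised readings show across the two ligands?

The first thing I notice is that you're putting siRNA into macrophages with a TNF-α readout, and these cells can sense RNA themselves, particularly through endosomal TLR7. Could that blur the pattern? It would have to drive the reporter hard enough to mask the loss of LPS signalling, or differ greatly between your targeting and control duplexes. But 21-nucleotide duplexes are poor triggers of the long double-stranded RNA sensors, and the non-targeting wells share any general transfection effect. Sequence-specific stimulation is unlikely to affect all three siRNAs alike, and it would show in your medium-only wells. I don't see it changing the prediction.

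With most surface TLR4 gone, the cells will respond weakly to LPS, so those normalised readings should fall well below 1, with some signal left from residual receptor and basal reporter expression. Pam3CSK4 acts through TLR2/TLR1, which doesn't need your candidate, so those readings should stay near 1. You should see a selective loss of the LPS response with each effective siRNA, placing the gene in your TLR4-specific group.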